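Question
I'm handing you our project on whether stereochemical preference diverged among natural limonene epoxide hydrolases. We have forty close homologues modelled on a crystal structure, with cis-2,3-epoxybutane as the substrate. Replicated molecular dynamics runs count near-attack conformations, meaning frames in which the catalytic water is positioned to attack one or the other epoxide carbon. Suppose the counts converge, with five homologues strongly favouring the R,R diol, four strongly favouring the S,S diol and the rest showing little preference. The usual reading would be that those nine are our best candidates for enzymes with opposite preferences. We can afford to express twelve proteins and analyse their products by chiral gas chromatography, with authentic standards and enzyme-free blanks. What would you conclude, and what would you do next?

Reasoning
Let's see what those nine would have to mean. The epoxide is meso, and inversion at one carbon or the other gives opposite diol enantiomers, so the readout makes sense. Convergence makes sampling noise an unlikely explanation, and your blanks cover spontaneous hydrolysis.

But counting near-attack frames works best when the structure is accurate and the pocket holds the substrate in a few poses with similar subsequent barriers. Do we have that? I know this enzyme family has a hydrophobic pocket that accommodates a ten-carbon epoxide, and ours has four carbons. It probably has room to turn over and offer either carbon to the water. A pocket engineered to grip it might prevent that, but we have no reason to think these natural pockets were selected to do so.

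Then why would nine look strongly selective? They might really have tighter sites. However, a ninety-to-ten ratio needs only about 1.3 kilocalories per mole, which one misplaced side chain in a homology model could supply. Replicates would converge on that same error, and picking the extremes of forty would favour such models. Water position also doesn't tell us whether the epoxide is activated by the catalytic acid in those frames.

Those are reasons why an individual hit could fail, but do they give me a better shortlist? I don't think so. A roomy pocket fits the thirty-one indifferent homologues without ruling out tighter sites in nine. Close homologues of a crystallised enzyme are the favourable case for modelling, and nothing you describe points to mispacking or to a disengaged acid. Chromatography will catch the occasional bad model.

That leaves my other condition, similar barriers once the water is in place. What could make them differ? A large group on a reacting carbon could run into the pocket wall as the bond forms, or a phenyl ring could stabilise one opening through its alignment. Counting would be blind to both. But cis-2,3-epoxybutane has just a methyl on each carbon, so the two routes should cost roughly the same from a well-positioned frame. How often the water reaches each position is then a reasonable predictor of preference, though I wouldn't read an exact excess from it.

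So I'd take the usual reading and treat the nine as your best candidates. I'd express them all, use the last three places for homologues predicted to show little preference, and analyse the diols with your standards and blanks. If opposite excesses reproduce, you can claim divergence on this substrate.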